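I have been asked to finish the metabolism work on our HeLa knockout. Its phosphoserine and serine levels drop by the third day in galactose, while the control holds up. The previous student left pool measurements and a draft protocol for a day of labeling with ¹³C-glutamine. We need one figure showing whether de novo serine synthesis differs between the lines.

A quick run of that draft could make the lines look alike simply because glutamine hardly labels 3-phosphoglycerate in either. I need a well-labeled precursor, and its label need not come from the growth medium's own nutrients. After 72 hours in galactose, I will add concentrated [U-¹³C₆]glucose without changing the medium, then quench at 10 and 30 minutes. An established block can remain visible for that long. Once I have confirmed strong, matching 3-phosphoglycerate labeling, I can read lower phosphoserine and serine M+3 fractions in the knockout as evidence of a downstream block.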